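Adding a liquid can rearrange the very layer that it is meant to probe. Chemists meet this when they deposit ionic liquids on thin carbon to measure wetting. At high doses the carbon shifts or lifts, and droplets rest on the exposed support. Repeating the measurement doesn't help, because every replicate suffers the same disturbance.

**Exercise**

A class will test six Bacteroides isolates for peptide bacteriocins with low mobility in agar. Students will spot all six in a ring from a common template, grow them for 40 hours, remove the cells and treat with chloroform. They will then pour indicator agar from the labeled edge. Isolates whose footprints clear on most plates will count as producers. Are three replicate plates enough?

**Solution**

Every replicate sends liquid along the same route over the same arrangement of deposits. Whatever is weakly attached may then move in a similar way each time, and agreement will conceal the error. The vulnerable layer here is peptide rather than carbon, and the disturbing liquid is molten agar. An inactive isolate downstream of a producer might score positive on several plates, inflating the count of producers.

Adding identical plates would not settle the matter. Poorly diffusing peptides can inhibit along streaks and in scattered patches well away from their origin, probably because the overlay drags them there. A cleared footprint therefore need not belong to a producer.

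Keep three plates for the first round, but pour each from a different marked direction. Displaced activity should follow the pour. Record streaks and patches separately from footprint clearing, and leave overlapped isolates unresolved. Reserve a second session and up to seven more plates per replicate, one for each isolate and one without a producer. Count only isolates that inhibit again when alone.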